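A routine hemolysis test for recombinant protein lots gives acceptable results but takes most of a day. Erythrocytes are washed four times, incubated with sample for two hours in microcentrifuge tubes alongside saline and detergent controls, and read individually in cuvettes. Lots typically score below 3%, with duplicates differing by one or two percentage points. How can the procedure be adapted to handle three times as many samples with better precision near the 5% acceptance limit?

Move the assay to 96-well plates with a multichannel pipette. Wash one batch of cells for the whole day, stopping at three washes if the supernatant is clear. In V-bottom plates, mix 100 µL of sample with 100 µL of cells, keeping your current final concentrations. Seal, incubate for the usual two hours, and spin at 500 to 1,000 × g for 5 minutes. Transfer 100 µL to a flat-bottom plate and read at 540 nm. Triplicates of 24 lots fit on one plate with controls.

Most scatter probably comes from settling cells and pellet carryover, so mix the reservoir before each dispense, aspirate at a fixed height, and remove bubbles. Subtracting a reading near 700 nm helps correct for turbidity.

If the signal near 5% is weak, read at 415 nm, where hemoglobin absorbs roughly nine times more strongly, and dilute the detergent control into the linear range. Include six saline wells, triplicate detergent controls, and lysate standards equivalent to 2.5, 5 and 10% on every plate. Without a plate centrifuge, use strip tubes and a strip rotor.

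Also include triplicate BSA wells in the product's buffer at matching molarity. Protein can protect washed cells from background lysis, so subtracting saline could pass a failing lot. If saline reads above BSA, use BSA as the zero, report saline separately, and validate that change too. If they agree, keep saline.

Before switching, compare both methods over three days, including samples spiked with lysate to around 5%, since your usual lots won't test the limit. Aim for a standard deviation below 0.5 percentage points, and define a retest zone beforehand, such as 4 to 6%.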